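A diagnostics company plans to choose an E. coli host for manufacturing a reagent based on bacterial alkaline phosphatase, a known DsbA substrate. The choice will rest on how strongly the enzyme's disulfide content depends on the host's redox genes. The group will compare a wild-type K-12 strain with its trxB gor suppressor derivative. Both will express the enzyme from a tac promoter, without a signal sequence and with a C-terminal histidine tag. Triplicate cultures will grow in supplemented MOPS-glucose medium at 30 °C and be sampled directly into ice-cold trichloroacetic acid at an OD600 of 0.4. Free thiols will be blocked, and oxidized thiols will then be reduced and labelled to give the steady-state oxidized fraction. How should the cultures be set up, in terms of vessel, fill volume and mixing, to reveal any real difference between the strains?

Our natural starting point is a well-aerated shake flask, so let's see whether anything here argues against it.

Because alkaline phosphatase is a DsbA substrate, we might worry that vigorous aeration would oxidize it independently of the Dsb machinery and hide a genetic effect. But we've removed the signal sequence, so the enzyme stays in the cytoplasm, away from DsbA. There, the wild type's thioredoxin and glutathione pathways keep it largely reduced even in fully aerobic growth. In the trxB gor suppressor, oxidized thioredoxins can actively introduce disulfides. We therefore have no reason to restrict oxygen to uncover the contrast.

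Could the strains experience different conditions in identical flasks? The suppressor may grow and respire more slowly, so in a deep, poorly mixed culture the wild type could run short of oxygen first. We would then be comparing metabolic states as well as genotypes. A shallow, rapidly shaken culture at 30 °C and an OD600 of 0.4 should keep both comfortably supplied.

We could also lose the difference if the wild-type enzyme oxidized after growth stopped, as cytoplasmic alkaline phosphatase can in resting cells. However, we're harvesting during exponential growth, straight into cold trichloroacetic acid, which halts thiol exchange. Different expression levels are less troubling than they would be in an activity assay, because we're measuring the oxidized fraction, with the same construct in both hosts.

So we can use the ordinary arrangement: 25 mL of medium in 250 mL Erlenmeyer flasks with air-permeable closures, shaken at about 250 rpm, identically for both strains. We sample each culture straight from the shaker when it reaches the target density.

We should see mostly reduced enzyme in the wild type and a substantially larger oxidized fraction in the suppressor. We can be quite confident of that direction, though less so of its size.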